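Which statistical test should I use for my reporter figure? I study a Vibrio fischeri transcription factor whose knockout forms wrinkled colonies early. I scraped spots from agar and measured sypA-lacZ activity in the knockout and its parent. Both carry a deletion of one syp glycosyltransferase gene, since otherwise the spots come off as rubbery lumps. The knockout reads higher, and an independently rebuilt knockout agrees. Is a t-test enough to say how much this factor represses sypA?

**Best answer:** You need two more strains before choosing a test. Put the same single-copy reporter into parent and knockout with the syp locus intact, and take your effect size from them.

The glycosyltransferase deletion drops out of the comparison only if it doesn't interact with your knockout. When it does, next to no repression can appear roughly twofold, and a rebuilt strain will show the same thing. This rests on a single regulator and promoter, with no known mechanism, so yours may be fine.

To find out, spot all four strains on the agar and at the temperature that give early wrinkling. Homogenise whole spots, read OD600 from the suspension you assay, and check against total protein if lumps survive. Report knockout divided by parent for the intact pair, with a confidence interval and the absolute difference.

Then examine the interaction in a two-way ANOVA on log activity. Close agreement with a narrow interval validates your smooth strains for this assay. Failing that, check genotypes and normalisation, and quote the intact result.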